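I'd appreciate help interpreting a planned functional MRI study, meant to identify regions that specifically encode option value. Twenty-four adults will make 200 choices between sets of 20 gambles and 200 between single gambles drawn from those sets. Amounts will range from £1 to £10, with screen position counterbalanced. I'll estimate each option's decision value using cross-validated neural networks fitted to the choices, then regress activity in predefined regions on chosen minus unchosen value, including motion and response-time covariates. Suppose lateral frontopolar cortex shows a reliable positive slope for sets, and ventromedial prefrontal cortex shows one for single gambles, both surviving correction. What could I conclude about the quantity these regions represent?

Let's imagine we report two value regions and later learn that neither encodes value, even though the networks predicted held-out choices and the slopes survived every covariate. Where could we have gone wrong? Those checks show that our regressor describes behaviour and predicts activity, but they can't separate it from anything that rises with it.

So let's draw value against amount, from £1 to £10. It goes up. Now let's draw motivational salience, meaning how much an option matters and draws attention. It goes up too. The lines part when we extend them into losses, where a large loss has low value but high salience, and we have no trials there. A region tracking the chosen option's salience relative to the other's could therefore produce our entire slope. The overlap is built into the stimuli, so counterbalancing position won't help. What is known about ventromedial prefrontal cortex makes value plausible there, but that preference comes from outside this experiment and is weaker for frontopolar cortex.

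We have a second lookalike in the subtraction. When chosen value far exceeds unchosen value, the decision is easy and confidence is high. Response time absorbs some of this, but it is a noisy proxy, and confidence is a serious candidate in both regions.

We could conclude that frontopolar activity during set choices, and ventromedial activity during single-gamble choices, covary with the modelled advantage of the chosen option. We couldn't conclude that either specifically encodes value, and saying they specialise in different choices would need a direct region-by-task interaction. To identify the quantity, we should add matched loss trials: value predicts less activity as the chosen option's loss grows, with the alternative held fixed, whereas salience predicts more. We should also collect confidence ratings and vary overall value independently of the difference between options.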